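What else ends up in the number I record? I've been reading about enzymes that assemble on their ligand and cut it. Packed tightly on a sensor chip, they appear to bind too weakly, probably because the escape of cut products is read as release of intact ligand.

Drug metabolism assays have a related trouble. A hydrophobic drug disappears partly without being metabolised, and nobody knows why that loss varies between enzyme preparations. Using one preparation's control for another can manufacture turnover. In both cases, a second process gets booked under the first.

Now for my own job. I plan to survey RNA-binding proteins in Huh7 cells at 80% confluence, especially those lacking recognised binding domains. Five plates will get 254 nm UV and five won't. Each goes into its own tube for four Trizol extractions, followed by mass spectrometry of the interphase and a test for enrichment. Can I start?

I too am giving a mixed total one name, and whatever my control fails to mimic will swell it. My second process is recovery of uncrosslinked protein, which is known to increase when crosslinked complexes are around. My unirradiated tubes are effectively another preparation's control. They will read low, and I could announce binders that are merely passengers.

So, not yet. Matching the tubes more carefully won't help, because UV creates the mismatch. I'll label by SILAC and combine equal amounts of irradiated and unirradiated cells before extracting. I'll distrust anything scarce or below threefold enrichment in that mixture, where less than half is bound. I'll also reserve material before protease digestion for immunoblots with and without RNase, using nucleolin and β-tubulin as positive and negative controls. I'll write "binds RNA" only where RNase strengthens the normal-mass band.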